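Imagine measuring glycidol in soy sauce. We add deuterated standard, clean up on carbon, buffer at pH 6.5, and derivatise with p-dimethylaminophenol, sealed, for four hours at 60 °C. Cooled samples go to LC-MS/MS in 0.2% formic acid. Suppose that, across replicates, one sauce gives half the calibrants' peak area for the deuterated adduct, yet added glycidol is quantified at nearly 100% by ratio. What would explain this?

We add the deuterated standard before any processing, so it accompanies glycidol through every step. If some is lost on the carbon, or if sauce components consume the epoxide or compete for the reagent, both forms are affected almost equally. Their adducts also elute nearly together and experience much the same ion suppression in the source. Any of these effects can halve both peak areas while leaving their ratio intact.

Could the weak signal mean that our quantification is biased? For that, the sauce would have to treat labelled and unlabelled glycidol differently, and recovering nearly 100% of the added glycidol across replicates indicates that it does not. The practical cost is sensitivity, with a detection limit roughly twice as high in this sauce if the noise is similar. Peak areas alone cannot tell us at which step the signal was lost.

We are therefore seeing an ordinary matrix effect, through ion suppression, reduced cleanup or derivatisation yield, or a combination, which the internal standard is correcting as intended.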